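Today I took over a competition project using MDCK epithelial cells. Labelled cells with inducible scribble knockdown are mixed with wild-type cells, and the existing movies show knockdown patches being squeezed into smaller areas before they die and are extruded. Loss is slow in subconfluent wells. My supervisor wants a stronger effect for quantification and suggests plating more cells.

Is there any reason to resist plating more? There would be with mitochondrially defective mouse embryonic stem cells during differentiation. Those losers die when extracellular proline represses their protective stress response, and dense cultures can spare them, probably because the proline runs out. Even there, reports from different labs disagree, and I would need to check with a density series.

My cells, though, are MDCK scribble knockdowns being compressed by their neighbours. That is mechanical competition, in which crowding promotes death. The stem cell concern does not transfer, and my supervisor's suggestion is the right one.

I will seed more heavily so that the monolayer is confluent once the knockdown has taken effect, keeping the mixing ratio and feeding schedule as they are. As usual, I will include knockdown cells alone at the same total seeding density, plus an uninduced mixture. Then I will count labelled cells over time, score deaths and extrusions, and compare knockdown expansion with and without wild-type neighbours. I can set up the denser plates tomorrow.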